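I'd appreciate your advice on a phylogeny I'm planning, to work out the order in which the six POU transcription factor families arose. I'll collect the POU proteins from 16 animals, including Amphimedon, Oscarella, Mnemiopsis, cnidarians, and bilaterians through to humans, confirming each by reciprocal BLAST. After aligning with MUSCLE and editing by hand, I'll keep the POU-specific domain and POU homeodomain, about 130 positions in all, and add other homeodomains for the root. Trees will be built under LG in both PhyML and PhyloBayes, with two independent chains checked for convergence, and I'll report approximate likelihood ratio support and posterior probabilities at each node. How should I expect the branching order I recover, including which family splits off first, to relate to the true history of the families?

Consider what these proteins have experienced. Several families separated before living animal lineages diverged, and since then DNA binding has held many positions nearly fixed while the freer ones have changed repeatedly. Your 130 positions should retain family signatures but little record of the short intervals between early duplications.

The root is worse off. Other homeodomains lack the POU-specific domain, so only about 60 positions connect the outgroup, along a very long branch. That branch will tend to attach to whichever family has diverged most, making it look oldest. POU5 illustrates the danger, since it evolves quickly but is known only from vertebrates. Both programs use LG, so they can share this bias, and converged chains with high support would not exclude it.

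Expect to recover most families as groups, but do not expect their deep order, especially the first split, to be reliable history. POU6 may well come out first, and could truly be first, but this tree alone cannot establish that. Compare an unrooted POU-only tree with roots from different outgroups, try a site-heterogeneous model, and remove fast-evolving sequences. Then use family presence in sponges, Mnemiopsis and cnidarians to bracket origins, allowing for losses, and report the earliest splits as unresolved if they move.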